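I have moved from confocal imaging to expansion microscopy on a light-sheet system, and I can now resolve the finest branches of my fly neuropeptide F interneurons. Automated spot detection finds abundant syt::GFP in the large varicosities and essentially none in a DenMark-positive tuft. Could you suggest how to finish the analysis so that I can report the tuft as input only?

Hold that label, because sharper imaging cannot reveal unlabeled vesicles. In peptidergic cells, syt::GFP may mainly mark dense-core vesicles, so your bright varicosities do not show that clear-vesicle synapses would be detected. Repeat the imaging in single cells with nsyb::GFP and neuropeptide F staining. A tuft with nsyb::GFP but no peptide probably sends as well as receives, whereas absence of both reporters and peptide supports input. This rule rests on one cell class, so check disputed branches by serial immunogold electron microscopy for clustered clear vesicles facing a postsynaptic thickening.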